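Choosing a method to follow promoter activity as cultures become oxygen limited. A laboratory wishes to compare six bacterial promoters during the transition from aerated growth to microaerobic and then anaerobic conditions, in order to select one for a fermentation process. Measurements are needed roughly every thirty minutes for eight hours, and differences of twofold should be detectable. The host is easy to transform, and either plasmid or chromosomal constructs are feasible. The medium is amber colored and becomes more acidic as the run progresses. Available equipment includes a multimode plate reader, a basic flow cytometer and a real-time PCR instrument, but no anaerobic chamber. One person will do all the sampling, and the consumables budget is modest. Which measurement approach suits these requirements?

I would use single-copy chromosomal lacZ fusions, assayed in batches on the plate reader. Beta-galactosidase needs no oxygen to become active, costs little to measure and readily resolves twofold differences. Pelleting the cells removes the color and acidity of the medium.

1. Integrate each fusion at the same site with the same ribosome binding site, since plasmid copy number can shift with growth conditions. Use a host without its own beta-galactosidase activity, and include a promoterless control.
2. Grow the cultures in septum bottles or your fermenter, and sample by syringe to keep air out. Track pH and, if possible, dissolved oxygen.
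3. Every thirty minutes, put 0.5 to 1 mL on ice with chloramphenicol (about 100 µg/mL for a sensitive host) to stop further synthesis. Read OD600 against medium, then pellet, wash and freeze.
4. Permeabilize the cells in Z buffer, add ONPG to about 0.7 mg/mL and follow A420 at 28 to 30 °C. Use the linear slope, and include aliquots of one reference sample on every plate.
5. Run three biological replicates on separate days. Each run gives 119 samples, which fit on two plates.

The enzyme is stable, so it lingers after a promoter switches off. Compare promoters by the increase in activity per mL over each interval, divided by mean OD, as well as by Miller units.

If rapid shutoff matters, follow up the best two by RT-qPCR at a few time points. Using it for all 350 or so samples would strain your budget.

If cell-to-cell variation matters or the host has high lacZ background, use a fast-maturing GFP and the cytometer. GFP needs oxygen to mature, so block translation and aerate samples in neutral buffer until the signal plateaus, usually in one to two hours. Live GFP or luciferase readings would confuse oxygen supply with promoter activity, and oxygen-independent flavin-based reporters are dim against amber medium.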